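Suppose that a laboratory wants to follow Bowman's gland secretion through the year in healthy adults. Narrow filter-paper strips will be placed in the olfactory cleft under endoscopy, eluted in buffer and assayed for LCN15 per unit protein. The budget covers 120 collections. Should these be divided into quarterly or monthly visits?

Either schedule assumes that an absorbent samples the tissue at which it is aimed. Where that tissue forms recessed islands, the absorbent may fill from the surrounding surface, lowering the target's share of the protein.

This probably explains the weak LCN15 enrichment of cleft sponges. Paper strips invite the same suspicion: a winter rise in respiratory protein could then masquerade as falling gland output.

Spend the first collections on choosing the method. Head-down lavage enriches LCN15 about ten times better than cleft sponges, but its advantage over paper needs testing. Use a strip in one nostril. In the other, instill 1 mL of 37°C saline with the volunteer kneeling, forehead on the floor, and collect it on standing a minute later. Divide each LCN15-to-protein ratio by that of respiratory mucus from a ten-minute nostril sponge. Build the calendar around the method with greater enrichment, regardless of protein yield.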